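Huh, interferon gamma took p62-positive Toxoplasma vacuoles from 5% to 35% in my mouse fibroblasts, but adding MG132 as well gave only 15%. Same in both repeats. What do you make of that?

My best guess is that MG132 is weakening the interferon response or the ubiquitin coating that recruits p62. If the proteasome were simply removing p62 or its targets from vacuoles, you'd expect an increase. Two matching repeats make the drop worth following, but don't yet show that recruitment needs the proteasome directly.

Timing matters most. If MG132 was present during priming, it may have reduced induction of the IRGs and GBPs, since prolonged treatment stresses cells and suppresses translation. IRG loading comes before ubiquitin and p62 in mouse cells. Prime overnight without the drug, then add 5 to 10 µM just 30 minutes before infection and fix two hours after infection. Recovery to around 35% would point to priming or prolonged exposure.

If you already add it late, ubiquitin depletion becomes my favourite. Proteasome inhibition traps ubiquitin in conjugates, leaving less for the vacuole. A related possibility is that p62 is drawn into ubiquitinated aggregates, so check your existing images for bright cytoplasmic blobs. These can also make faint rings harder to score.

The quickest way to separate these is to stain parallel coverslips for Irgb6 and for ubiquitin with FK2, alongside p62. Less Irgb6 on vacuoles puts the defect upstream, and a blot will distinguish poor expression from poor loading. Normal Irgb6 with less ubiquitin fits depletion, while normal ubiquitin with less p62 fits sequestration. FK2 also stains the cytosolic conjugates that MG132 builds up, which could hide rings. Such masking isn't seen consistently and may not apply here, so check at identical, unsaturated settings that rings like those with interferon alone would stand out against the MG132 cytosol. Include DMSO and MG132-only controls, and count at least 100 intracellular vacuoles per condition, blind.

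Record cell numbers and vacuoles per cell as well, because MG132 can harm both host and parasite, changing which vacuoles remain to be counted. Before building on the result, I'd confirm it with epoxomicin, since MG132 also inhibits calpains and cathepsins.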